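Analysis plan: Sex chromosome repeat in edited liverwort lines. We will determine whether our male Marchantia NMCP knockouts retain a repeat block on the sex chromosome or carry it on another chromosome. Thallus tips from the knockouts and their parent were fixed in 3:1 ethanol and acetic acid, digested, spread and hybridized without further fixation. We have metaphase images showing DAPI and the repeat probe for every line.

We will score the number and chromosomal location of repeat signals in every complete metaphase, with genotype concealed and the same criteria throughout. The existing preparations are suitable. Fixation becomes a concern when nuclei are crosslinked with formaldehyde, since a dose that works in wild type can erase the FISH signal in a lamina mutant. These spreads received only ethanol and acetic acid, so a formaldehyde titration has no role here. We will keep the standard protocol and report, for each line, the proportion of metaphases showing the parental arrangement.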